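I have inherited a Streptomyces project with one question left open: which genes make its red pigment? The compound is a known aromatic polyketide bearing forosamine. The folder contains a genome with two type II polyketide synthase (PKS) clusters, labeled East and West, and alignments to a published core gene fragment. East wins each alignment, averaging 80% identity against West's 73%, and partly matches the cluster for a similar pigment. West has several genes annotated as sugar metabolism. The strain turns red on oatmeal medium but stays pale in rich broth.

These scores only give me a shortlist. Core genes are conserved across different products, so the producer could lose every alignment and lack the hit to a similar pigment. I need to find where forosamine is made.

1. I will search the whole genome by tblastn with the spinosyn enzymes SpnO, SpnN, SpnQ, SpnR and SpnS. I want full-length hits to all five in one place, near a glycosyltransferase. Isolated hits at around 30% protein identity count for little.

2. If West holds that set and a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), my hypothesis is that West makes the entire pigment. This is the decision that matters most. Keeping East for the backbone would invent a partnership just to preserve a ranking. I will consider cooperation only if a function is missing or experiments require it. If nothing distinguishes the clusters, the origin stays unresolved.

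3. I will compare both clusters' transcripts or proteins in red and pale cultures. If expression is too weak, I will overexpress SARP family activators in several media alongside an empty-vector control.

4. I will inactivate the ketosynthase of whichever cluster follows production. The pigment must disappear and come back with complementation.

5. I will move that whole cluster into another host, with and without the activator. Failure without activation would not show that it needs the other cluster.

Throughout, I will track mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. Their genes can lie elsewhere, so they stay out of my first search.

The evidence behind this reasoning is narrow, and other labs report mixed outcomes. A lower score is no virtue in itself, and whoever picks up these notes should check the assignment by knockout and rescue before relying on it.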